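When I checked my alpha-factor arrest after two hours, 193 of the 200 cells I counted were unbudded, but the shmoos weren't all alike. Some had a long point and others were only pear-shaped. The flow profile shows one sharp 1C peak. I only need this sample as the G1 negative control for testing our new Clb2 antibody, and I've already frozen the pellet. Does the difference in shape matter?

No, the difference in shape doesn't matter here. With 96.5% unbudded cells and one sharp 1C peak, you have a good G1 arrest. Shmoos vary because cells reach the block at different times, so those that arrive early have longer to grow a projection. Clb2 should be very low or undetectable in both kinds.

Use the pellet as planned. Run it beside an equal amount of protein from a mitotic or asynchronous culture, with a loading control such as Pgk1, and look for a band near 56 kDa that is absent or much weaker in G1. A faint trace on a long exposure could come from the few budded cells and wouldn't count against the antibody.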